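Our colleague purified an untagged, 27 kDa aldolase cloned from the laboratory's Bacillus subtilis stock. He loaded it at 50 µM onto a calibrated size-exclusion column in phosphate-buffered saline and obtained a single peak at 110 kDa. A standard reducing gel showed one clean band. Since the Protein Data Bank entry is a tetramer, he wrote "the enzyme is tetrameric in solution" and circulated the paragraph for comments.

An elution volume reflects the hydrodynamic size of a sample being diluted, with rapidly exchanging species merged into one peak. Calibration alone can be off by about a quarter, and a compact or dissociating hexamer can run like a tetramer. Matching both an integer and the crystal therefore does not establish his claim. Steps 1 to 4 below matter most.

1. He should sequence his clone and compare it with the crystallised protein, especially at cysteines. Laboratory strains differ, and one cysteine can change the dominant assembly. How often this happens is uncertain, so he needs to check his own.

2. He should repeat the gel with and without reductant. His reducing gel would have hidden 54 kDa disulfide-linked dimers, which can build larger complexes. If they appear, he should compare native masses with and without DTT, or remove the cysteine.

3. He should weigh individual species, preferably in two ways. Native mass spectrometry covers roughly 0.2–40 µM in volatile buffer, with only relative abundances. Mass photometry works near 100 nM in his saline but would miss the monomer. Multi-angle light scattering avoids shape bias but averages unresolved species.

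4. He should vary concentration and time after dilution. Shifting proportions indicate equilibrium, with Kd = [monomer]²/[dimer] for dimerisation. Constant proportions of coexisting species suggest covalent or kinetic trapping.

5. If he collects small-angle X-ray scattering, he should fit the whole curve as a mixture, including assemblies absent from the crystal. Forward scattering gives only an average and inherits concentration errors.

6. AlphaFold Multimer can suggest candidates. He should try several copy numbers and inspect models with ipTM above 0.85 for clashes or incomplete symmetry. It can miss hexamers and cysteine effects.

After checking that methods agree at comparable concentrations, he should report each species with concentration, buffer, redox state and variant. The tetramer may hold up, but today he can claim only "apparent mass 110 kDa, provisionally tetrameric".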